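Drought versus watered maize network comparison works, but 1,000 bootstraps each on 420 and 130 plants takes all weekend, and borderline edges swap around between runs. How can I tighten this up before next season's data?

I'd stop classifying edges as present or absent in each network and compare their strengths directly, then speed up the computation. Borderline edges will always cross a hard cutoff. With 1,000 bootstraps, a selection frequency near 0.5 wobbles by about 0.03 either way, and halving that takes four times as many runs. Report stable, uncertain and unsupported edges instead, with bands chosen beforehand, such as above 0.8, 0.5 to 0.8 and below 0.5. If frequencies move much more than that wobble, check whether random cross-validation is changing the penalty between runs.

For speed, profile ten bootstraps first. If you retune inside each one, tuning once per group and holding that fixed is probably your biggest saving. Then run replicates in parallel, with reproducible random streams and one linear algebra thread per worker. Dropping weakly expressed or nearly constant features, using one list for both groups, also helps, since halving the features quarters the candidate edges. Use 100 to 200 bootstraps while developing, keep 1,000 for the final run, and save each replicate's edge weights so that changing a threshold never means refitting.

The unequal groups matter more scientifically, because 420 plants will reveal edges that 130 miss. If you rank candidates by the difference in selection frequency, keep your full-size bootstraps for edges unique to the larger group, since downsampling tends to lose more real signal than it removes bias. For edges unique to the smaller group, compare its bootstraps with repeated draws of 130 from the larger, without replacement, which costs the smaller group no power. This split suits causal searches such as PC or FGES, so for penalized networks check it on simulated data first.

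For claims about drought, test edge differences by permuting treatment labels according to your design, after centering within treatment, and control the false discovery rate. Each permutation needs only one fit per group. If plants share plots or genotypes, resample those units together.

If it remains slow or unstable, compare modules or a preselected set of pathways, or move the final run to a cluster as an array job. Next season, put extra plants into the smaller group, which will help more than extra bootstraps, and fix your settings and candidate edges now so that the new data provide a real replication.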